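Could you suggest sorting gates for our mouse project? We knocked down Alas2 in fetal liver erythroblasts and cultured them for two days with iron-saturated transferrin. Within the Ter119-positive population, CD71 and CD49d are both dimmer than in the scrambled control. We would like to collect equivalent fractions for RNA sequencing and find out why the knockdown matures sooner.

Hold off on sorting, because "sooner" may be backwards. When heme is scarce and iron accumulates, both markers can dim in younger cells, so their agreement settles nothing. This rests on limited human cell line evidence, so test it in your cultures.

Rank coded May-Grünwald-Giemsa cytospins by cell size and chromatin condensation. Repeat with 1 mM 5-aminolevulinic acid during differentiation. If the knockdown looks younger and the supplement restores later forms, that supports impaired maturation. Then sequence it against scrambled cells collected early enough to look no more advanced, since identical gates could capture different stages.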